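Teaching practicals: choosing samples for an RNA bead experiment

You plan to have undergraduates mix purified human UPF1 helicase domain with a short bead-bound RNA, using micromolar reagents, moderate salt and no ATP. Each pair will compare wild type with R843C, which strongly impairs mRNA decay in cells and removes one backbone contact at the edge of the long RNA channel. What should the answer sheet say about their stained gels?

Expected appearance: Draft the answer with two strong bands, the mutant's slightly lighter. This domain can be recovered nearly as well as wild type under these conditions, despite the mutation's effect in cells. A sheet that promises an empty lane could penalise students who did everything correctly.

Before the class: The outcome for R843C varies from one laboratory to another, so rehearse with the actual class reagents. Process both proteins together, each on RNA-coated and uncoated beads, with identical washes. Load a known share of each input and calculate the percentage recovered.

If the bands are similar: Provided both exceed the uncoated controls, the correct answer is that binding is largely retained in these conditions. Do not give credit for "equal affinity". At concentrations far above Kd, binding saturates, and even a tenfold difference can barely show. Students would need a titration, such as a gel shift, to compare affinities.

If you need a blank lane: Assign that role to uncoated beads, and describe R843C as non-binding only if it is equally blank in your rehearsal.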